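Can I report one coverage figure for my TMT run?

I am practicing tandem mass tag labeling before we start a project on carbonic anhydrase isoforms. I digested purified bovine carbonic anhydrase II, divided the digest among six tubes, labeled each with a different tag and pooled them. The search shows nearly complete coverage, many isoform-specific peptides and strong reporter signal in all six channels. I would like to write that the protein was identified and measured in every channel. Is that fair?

Yes, that is fair. Coverage becomes misleading when a TMT batch combines samples that contain a protein with samples that lack it. The peptides are identified from the pool, and negative channels can acquire signal for most of them, an effect attributed to co-isolation and reporter interference. An absent isoform can then look almost fully covered.

Your six channels all came from one digest of a purified protein. Whatever was in one tube was in the others, so there is no negative channel to mistake for a positive.

Report the identification in the normal way, with your false discovery threshold, the number of unique peptides and a single coverage figure for the pooled run. Apply the manufacturer's isotopic impurity corrections, and check that the channel ratios match the amounts you mixed. To assess labeling efficiency, search again with the tag as a variable modification and calculate the fraction of available sites that carry it. This practice run needs neither a known negative channel nor independent confirmation of presence.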